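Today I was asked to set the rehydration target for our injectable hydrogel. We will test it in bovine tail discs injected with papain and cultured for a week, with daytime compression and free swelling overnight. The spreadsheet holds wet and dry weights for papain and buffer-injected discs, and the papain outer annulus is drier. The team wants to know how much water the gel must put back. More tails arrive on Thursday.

The tempting target is the gap between the groups, but that assumes the controls stayed put. Outer annulus can swell in culture, probably because its surrounding muscle and ligament are gone. Our papain discs could be near native hydration, and I would be asking the gel to replace water they never lost. Above all, I need day 0 discs from the same animals.

The evidence is thin and labs disagree, so I will first run a fresh-versus-buffer pilot to check for swelling and choose the sample size. Then I will proceed as follows.

1. I will fix a margin for calling two groups matched, and randomize each tail's discs to day 0, buffer and papain. Day 0 discs get sampled at dissection. Washing can add water, so I will standardize it.
2. I will harvest both cultured groups after overnight recovery.
3. I will take about 50 mg each of outer annulus, inner annulus and nucleus, keeping them separate because swelling may be confined to the outside.
4. I will weigh immediately, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet.
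5. For each region, I will estimate buffer minus day 0, papain minus day 0, and papain minus buffer, accounting for animal and adjusting the confidence intervals for multiple comparisons.
6. I will confirm digestion by measuring glycosaminoglycan in dried tissue and medium, since hydration can barely move despite heavy matrix loss.

If papain tissue is below day 0, that deficit is my target, and I will report any control swelling separately. If controls rose and the papain minus day 0 interval lies inside my margin, there is no meaningful outer annulus deficit to restore, and the gel needs another endpoint. That would not show that papain protects the tissue. If the interval is too wide to decide, I cannot set a target yet.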